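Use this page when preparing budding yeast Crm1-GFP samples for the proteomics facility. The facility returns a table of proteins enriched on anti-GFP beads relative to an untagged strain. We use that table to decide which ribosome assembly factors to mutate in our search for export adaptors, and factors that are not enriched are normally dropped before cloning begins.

1. Choose exportin conditions first. Tris/acetate/magnesium/Triton buffer suits assembly factor baits but can yield Crm1 without any pre-ribosomes, so real candidates would be discarded.
2. Lyse directly in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate, protease inhibitors and 0.5% NP-40 Alternative. Omit nothing, because the essential components are unidentified. Ran supplements are unnecessary.
3. Clear, then dilute with detergent-free buffer to 0.2% NP-40 for binding. Incubate with 25 µl anti-GFP beads for two hours at 4°C, and wash four times in that same 0.2% buffer.
4. Before submitting, check bait recovery and probe a parallel pulldown containing RNase inhibitor for 35S, 27S and 20S. The recipe has only sparse, qualitative support, so initially test both formulations on a shared extract.
5. Drop no candidates unless pre-40S and pre-60S components are enriched. Without these known cargoes, absences mean nothing.
6. Confirm 90S association before pursuing early factors. Purify Pwp2 from the 80–90S fractions of a magnesium-containing gradient and blot for Crm1, with light fractions as the control.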